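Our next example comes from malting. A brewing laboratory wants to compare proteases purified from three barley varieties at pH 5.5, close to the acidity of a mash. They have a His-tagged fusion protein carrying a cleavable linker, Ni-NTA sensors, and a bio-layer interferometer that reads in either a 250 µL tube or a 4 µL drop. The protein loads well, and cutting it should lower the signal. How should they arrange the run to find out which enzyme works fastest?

The choice that matters most is the vessel. You might pick tubes to avoid evaporation, but acid weakens the tag's grip on nickel. In a tube, expect intact substrate to leach at a few percent per minute, which looks just like cleavage. In a drop, net loss essentially stops, probably because escaped protein stays nearby and rebinds. Cut fragments have no tag, so they still leave.

Use one buffer throughout, and shake at 2200 rpm. Take a 30-second tube baseline, then load to saturation in a drop, trying 14 µM for a minute. Wash for a minute in a tube, where you will see a decline. Now wash for 30 seconds in a fresh drop, and expect the trace to level out. Replace that drop with 4 µL of enzyme. Your rate is the negative slope from about 2 to 10 seconds, minus any drop blank, compared at equal loading.

The evidence for this stability is limited, so confirm that buffer alone stays flat in a drop for your whole measurement time.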